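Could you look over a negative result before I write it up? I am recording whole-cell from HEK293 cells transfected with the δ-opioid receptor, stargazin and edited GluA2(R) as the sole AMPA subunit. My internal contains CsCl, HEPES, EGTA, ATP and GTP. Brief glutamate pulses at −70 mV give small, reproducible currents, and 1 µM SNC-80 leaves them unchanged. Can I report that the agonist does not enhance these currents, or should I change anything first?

Your channels contain only edited GluA2, so polyamines barely block them. Pipette spermine (100 µM) matters when calcium-permeable receptors contribute, as they can in CA1, where washout can enlarge currents and hide enhancement by δ agonists or tianeptine. That finding varies among labs, so check it if you move to neurons.

Here, keep your internal. Interleave drug and vehicle cells, normalise each to its baseline, and confirm that the δ receptor signals, for example by cAMP inhibition. Then report the null with its confidence interval, for this subunit composition only.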